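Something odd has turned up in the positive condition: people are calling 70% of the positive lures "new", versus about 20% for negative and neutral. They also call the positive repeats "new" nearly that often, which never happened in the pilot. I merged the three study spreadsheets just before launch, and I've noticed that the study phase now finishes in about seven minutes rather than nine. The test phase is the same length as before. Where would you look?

I would look first at the merged study spreadsheet, because most or all of the positive pictures are probably never being shown. That would make positive repeats and lures both effectively new, and would shorten the study phase while leaving the test unchanged. Losing a full third of nine minutes would leave six, so seven suggests either a partial loss or some fixed time for instructions and breaks.

The quickest check is to open one affected participant's study log, count the trials by valence and compare the filenames with that person's positive test repeats. Do the same for a pilot participant. Use the log of what was actually presented, since the spreadsheet may look complete even if the software skips rows.

If the positive rows are missing from the spreadsheet, rebuild it from the three originals. If they are there but never ran, look for a leftover row range or trial limit, especially if positive was pasted last. Then check for mismatched column headers, blank rows, or condition labels with different capitalisation or trailing spaces. If the log does show all the positive trials, check their durations and image paths, because shifted columns could make them flash briefly or fail to load. Should the merge prove hard to repair, go back to the three pilot files.

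Pause recruitment until you have run the corrected version yourself and confirmed the nine-minute duration. It is worth adding a prelaunch check that every test repeat, and the original of every lure, appears in the study list for each counterbalancing version.

For those already tested, treat positive trials whose originals were never shown as unstudied, so the 70% is not evidence of good discrimination. Their negative and neutral data may be usable, but analyse them separately because the study list was shorter and had a different emotional mix. Also check why only about 20% of those lures are rejected. If the pilot rate was much higher, make sure the merge did not put lure images into the study list.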